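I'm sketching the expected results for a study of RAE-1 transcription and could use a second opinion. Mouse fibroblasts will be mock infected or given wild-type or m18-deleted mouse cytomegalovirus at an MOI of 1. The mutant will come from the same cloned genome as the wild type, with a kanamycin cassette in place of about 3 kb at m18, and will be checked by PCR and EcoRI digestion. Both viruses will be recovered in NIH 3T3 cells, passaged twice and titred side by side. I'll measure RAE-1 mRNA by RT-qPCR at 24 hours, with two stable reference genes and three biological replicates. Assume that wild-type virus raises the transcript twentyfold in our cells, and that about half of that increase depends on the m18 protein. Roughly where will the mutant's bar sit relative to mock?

I'll set mock at 1 and wild type at 20, which makes the increase 19 units. If half depends on the m18 protein, removing it takes away about 9.5 and leaves 10.5. The question is whether this mutant loses anything else that matters.

My first thought is that 3 kb is a sizeable piece of a compact viral genome. The deletion could remove an overlapping transcript, or the cassette could disturb a neighbour. But m18 is itself a long reading frame of roughly that size, so this is essentially a replacement of the gene. To move the bar substantially, a second element would have to be disrupted and also either control RAE-1 or be needed for early infection of fibroblasts. Genes in this end of the genome are largely dispensable in culture, and I have no specific reason to expect either effect. A revertant or a stop-codon mutant would strengthen a later mechanistic claim, but the possibility doesn't shift my prediction.

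I also wonder about effective dose. At an MOI of 1, roughly 63% of cells are nominally infected, so the bulk RNA signal depends on titre. However, the viruses share a parent genome and passage history and are titred together. A 20% shortfall in mutant would infect about 55% of cells and bring the bar to roughly ninefold, which tells the same story. The uninfected fraction is already included in the twentyfold figure, and 24 hours leaves little time for differences in secondary spread to build up.

I would draw the mutant at about ten- to elevenfold above mock, roughly half the height of the wild-type bar on a linear axis. After normalisation, that is about 3.4 cycles earlier than mock and one cycle later than wild type.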